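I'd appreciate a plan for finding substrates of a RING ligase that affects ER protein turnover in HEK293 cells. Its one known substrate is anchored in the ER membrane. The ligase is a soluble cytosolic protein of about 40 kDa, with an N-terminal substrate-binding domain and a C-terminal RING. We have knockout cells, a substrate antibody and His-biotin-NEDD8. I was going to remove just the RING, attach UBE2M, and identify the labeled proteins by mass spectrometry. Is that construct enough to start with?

Yes, it is. The case that calls for several truncations from the outset is a multipass membrane ligase such as AMFR. There, a fusion retaining the membrane region can be expressed yet hardly active, while short cytosolic pieces label well. Your ligase is already small and soluble, so it has no membrane region to remove. The substrate's anchor does not change that, because soluble fusions can label membrane-anchored proteins. Cutting further would risk damaging the binding domain, so use the ordinary RING deletion.

1. Replace the RING with UBE2M on a flexible linker, leaving the substrate-binding domain whole. Removing the RING keeps the bait from ubiquitinating the proteins you want to collect.
2. Introduce the fusion and His-biotin-NEDD8 into your knockout line. Set up parallel dishes with the unfused ligase, with UBE2M alone and, if you know a suitable mutation, with a fusion that cannot bind substrate.
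3. Do the routine small-scale check. Verify that the fusion is made, that total NEDD8 conjugates increase over baseline, and that your known substrate becomes modified. Revisit the linker or fusion orientation only if this check fails.
4. Grow replicate cultures, lyse under denaturing conditions that dissolve membrane proteins, and enrich first on nickel resin and then on streptavidin.
5. Digest the captured material and run the mass spectrometry. Rank proteins by enrichment over the controls, and see whether the known substrate is among them. Expect cullins throughout, since they are natural NEDD8 targets.
6. Follow up the best candidates with the normal, full-length ligase. Test whether the endogenous proteins co-precipitate, whether the purified proteins bind, and whether ubiquitination measured under denaturing conditions changes when you deplete or overexpress the ligase.

A NEDD8 mark shows that a protein came within reach of your fusion, so reserve the word substrate for candidates that survive the last step. You can clone the construct as you have drawn it.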